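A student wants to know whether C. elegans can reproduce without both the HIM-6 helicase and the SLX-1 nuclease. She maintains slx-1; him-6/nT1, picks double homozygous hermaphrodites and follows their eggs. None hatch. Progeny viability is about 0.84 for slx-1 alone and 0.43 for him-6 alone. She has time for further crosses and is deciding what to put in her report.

**Question 1. Does her result establish complete synthetic lethality?**

No. The balancer in a parental stock can influence the apparent viability of homozygotes that have lost it. This genotype gives no viable progeny when derived from nT1, but roughly 15–20% when derived through hT2. The cause is unknown. A larger egg count would reproduce the same bias, since all her mothers have the same origin. For now, she can report only that no eggs hatched from homozygotes derived from this nT1 stock, adding that the balancer may contribute.

**Question 2. How should she repeat the measurement?**

She should outcross each mutation at least four times, then build slx-1/hT2; him-6 using GFP-marked hT2. This balances the chromosome I mutation and leaves him-6 homozygous. Because him-6 destabilizes the genome, she should freeze the stock early. She then picks non-green L4 hermaphrodites from green mothers and divides eggs hatched by eggs laid. Only these first-generation homozygotes should be scored, as later generations fluctuate.

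Independent effects predict 0.84 × 0.43, or about 36% viability. A value near half of that indicates a synthetic reduction in viability, with some progeny surviving.

**Question 3. If the stocks disagree, which should she believe?**

She should try to propagate double homozygotes without a balancer for several generations and genotype the survivors. A continuing line is direct evidence against complete lethality. She should also repeat the work with a second allele, making a background suppressor less likely. Her report should give both stock results and favor the one these checks support, which for this genotype is expected to be hT2.

Direct comparisons are few, and background differences have not been fully excluded, so she cannot assume that nT1 always distorts results or that hT2 never does. Some zeros also hold up: slx-4; him-6 consistently gives no viable progeny.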